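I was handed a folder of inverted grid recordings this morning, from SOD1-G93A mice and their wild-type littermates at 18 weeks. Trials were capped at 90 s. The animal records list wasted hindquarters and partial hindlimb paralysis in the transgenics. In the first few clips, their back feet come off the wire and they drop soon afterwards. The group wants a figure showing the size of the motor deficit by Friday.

Footage like this arises when the hind muscles can no longer keep the feet hooked over the wire. The load shifts to the forelimbs, which tire, and the mouse falls.

Is there any reason to read it differently? There would be if these were clumsy but strong animals, as in early cerebellar ataxia. In that setting both groups may hang almost to the cutoff, and it tends to be the healthy mice that free their hindlimbs while climbing. The affected ones hold on and pause, so penalising releases can reverse the ranking.

But the records describe wasting and partial paralysis. These legs dangle because they cannot hold, and the prompt falls fit that. The ordinary reading applies.

I will use latency to fall as the main outcome, with shorter times meaning greater impairment. I will have the files coded, time each trial from inversion to the drop, and note how many mice reach 90 s. The figure will show every animal by genotype with the cap marked, and I will describe the dangling as a sign of weakness.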